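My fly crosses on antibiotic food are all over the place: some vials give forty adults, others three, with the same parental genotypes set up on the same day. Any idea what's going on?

My best bet is uneven drug in the food, especially if you add it to individual vials or stir it into food that is already thickening. In order, I'd consider these causes:

1. The dose varies between vials. Cool the food to about 55 to 60°C, mix the drug thoroughly into the whole batch, and pour equal volumes. Store it cold and dark, and use it within about two weeks.
2. Some crosses lay few fertile eggs. Mate about five virgins with three to five males on yeasted plain food for two days, then transfer them to drug for a fixed laying period.
3. The parents differ in copy number. If the stock mixes homozygotes, heterozygotes and noncarriers, the resistant fraction depends on which flies you picked. Use confirmed, balanced carriers.
4. Food condition varies. Discard cracked or slimy vials, and keep live yeast minimal and equal, since larvae feeding on it can dodge the drug.

Look at the poor vials first. Few eggs or unhatched eggs implicate the parents, whereas many tiny dead larvae suggest dose or genotype.

To settle it, collect first instars from one large cross and put 50 into each of five drug and five plain vials. Scatter only on drug implicates dosing, while even yields point back to the parents. If drug yields are uniformly poor, titrate the dose down, including nonresistant controls.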